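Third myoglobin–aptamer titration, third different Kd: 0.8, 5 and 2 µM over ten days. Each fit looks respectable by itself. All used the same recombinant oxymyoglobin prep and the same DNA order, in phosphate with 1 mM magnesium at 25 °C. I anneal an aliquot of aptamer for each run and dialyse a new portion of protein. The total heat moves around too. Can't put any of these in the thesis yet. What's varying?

My best bet is the myoglobin's oxidation state. Oxymyoglobin turns to met during storage, dialysis and the run itself, so each portion may be a different mixture. Your Kd values don't drift steadily with age, though, so aptamer folding is a close second, followed by magnesium mismatch if only the protein is dialysed.

Scan any leftovers. Oxy has peaks near 543 and 581 nm, while met shifts the Soret from 418 towards 409 nm and absorbs at 630 nm, also skewing your concentration estimate. Compare the fitted n values, since changes suggest varying active concentration, and run two separately annealed aliquots on a native gel with magnesium to look for dimers or alternative folds.

Then remove both variables. Reduce the protein with a little dithionite, desalt immediately into aerated buffer and flash-freeze single-use aliquots. Anneal one large, dilute batch of aptamer, adding magnesium after the hot step, and concentrate it afterwards. Dialyse both partners together in the cold and remeasure their concentrations.

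Run three titrations and a blank within two days, taking spectra before and after. Agreement within 20 to 30% is fine for the thesis. If oxidation persists, work at 15 °C or use the more stable CO form, reporting it as such.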